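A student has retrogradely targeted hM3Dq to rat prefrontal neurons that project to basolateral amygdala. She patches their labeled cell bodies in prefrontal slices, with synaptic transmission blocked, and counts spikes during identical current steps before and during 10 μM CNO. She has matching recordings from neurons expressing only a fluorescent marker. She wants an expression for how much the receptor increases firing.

The spikes are recorded from the receptor-bearing cell bodies, with synapses blocked. Transmitter release therefore plays no part in the measurement.

Trouble arises when hM3Dq is activated on terminals and assumed to strengthen their output, since evoked transmission can fall instead. Evidence for that is limited and varies by laboratory, so terminal experiments need their own EPSC check. Here, the ordinary firing comparison applies.

A current step lasting T seconds and producing N spikes gives a rate r = N/T. Let a cell's baseline rate be b. During CNO, its rate becomes b + h + d, where h is the receptor's contribution and d covers drift and off-target drug effects.

Subtracting baseline within each cell gives Δr = h + d. Marker-only cells lack the receptor, so their Δr = d. Assuming d is similar between groups, the estimate is:

h = mean Δr in hM3Dq cells − mean Δr in controls.

She should calculate this at matched current amplitudes and report it with a confidence interval that accounts for cells sharing an animal.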